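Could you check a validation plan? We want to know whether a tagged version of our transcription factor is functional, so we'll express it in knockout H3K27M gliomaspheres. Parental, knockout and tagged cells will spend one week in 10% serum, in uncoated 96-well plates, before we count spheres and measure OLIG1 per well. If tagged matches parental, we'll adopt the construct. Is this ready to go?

Your plan gives cells under pressure just one early chance to show what they can do. Whenever a response begins with a long lag, such a test lumps the capable with the incapable. Some impaired bacteria-bursting enzymes, for instance, seem inert for an hour, yet go on to kill about as well as the normal enzyme.

For you, the lag belongs to the parental cells and any successful rescue. At one week, all three cultures are likely to have flattened, so even a useless construct could match the parent. Spheres return, in lines that manage it, only after two to three weeks of increased death.

Move to T25 flasks with a million cells each, since resistant cells are rare. Maintain serum for at least four to five weeks, saving the floaters at medium changes, then count spheres in ten random fields per flask. A working construct should restore some, though rescue may be partial. Measure OLIG1 separately in spheres and adherent cells, because attached parental cells can shut down the factor and look like knockouts.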